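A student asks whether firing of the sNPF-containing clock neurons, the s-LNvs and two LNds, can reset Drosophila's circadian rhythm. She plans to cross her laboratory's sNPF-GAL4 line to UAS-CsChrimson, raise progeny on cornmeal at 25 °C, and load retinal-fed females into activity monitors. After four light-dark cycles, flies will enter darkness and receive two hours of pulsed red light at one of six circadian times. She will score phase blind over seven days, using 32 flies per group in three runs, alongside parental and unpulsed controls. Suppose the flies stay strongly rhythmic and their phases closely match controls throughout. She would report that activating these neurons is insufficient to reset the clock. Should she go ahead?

An unchanged phase is informative only if the intended neurons actually fired, so I want to trace how the stimulus reaches them. The flies receive retinal, and red light penetrates the cuticle reasonably well. Red light also has little effect on cryptochrome, and the illuminated parental controls should expose any resetting through the eyes. Six circadian times make it unlikely that she would miss a broad sensitive window, and seven days should reveal a lasting shift.

The driver worries me more. These clock cells contain sNPF, but that does not guarantee that a particular sNPF-GAL4 line expresses well in them. Such lines capture different parts of the native pattern, and nothing stated shows that hers includes the s-LNvs and both LNds. Even with expression, two hours of pulses could lose effectiveness through channel desensitisation or depolarisation block. Any of these failures would give strongly rhythmic flies with control-like phases, and none of her controls would detect it.

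There is also the reverse problem, because sNPF is made by thousands of other neurons, including mushroom body Kenyon cells. That would most obviously undermine a positive result, but it touches a negative one too, since coactivated cells could inhibit the clock neurons or oppose their output. It also means that an immediate behavioural response to the light would not prove that the clock cells had responded.

I would have her run the experiment with two precautions. First, she should confirm that CsChrimson is present in the identified s-LNvs and LNds and that they respond throughout her pulse schedule, for example by calcium imaging at a comparable light intensity. Second, she should restrict expression by intersecting sNPF with a clock-neuron driver, making that check in the final genotype. Without these, I think the risk of a false negative is substantial, and she could report only that illuminating this particular cross did not shift phase.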